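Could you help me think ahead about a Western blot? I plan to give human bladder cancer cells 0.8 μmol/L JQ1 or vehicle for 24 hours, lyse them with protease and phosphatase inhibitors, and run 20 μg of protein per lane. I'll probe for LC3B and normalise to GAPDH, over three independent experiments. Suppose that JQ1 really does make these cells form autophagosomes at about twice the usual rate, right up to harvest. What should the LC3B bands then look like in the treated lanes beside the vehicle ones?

The treated lanes should show a stronger LC3B-II band than the vehicle lanes, and a higher ratio of LC3B-II to GAPDH. LC3B-II is the lower of the two bands, at roughly 14–16 kDa. The upper band, LC3B-I, at roughly 16–18 kDa, may weaken or stay much the same, depending on how quickly the cells replace it.

As an autophagosome forms, cytosolic LC3B-I is joined to phosphatidylethanolamine in its membrane. This makes LC3B-II, which runs faster despite its added mass. It is later degraded in the lysosome or recycled from the outer membrane, so the band reflects the balance of formation and removal. If autophagosomes form twice as fast and each lasts about as long as before, the pool settles at about twice its usual size. Turnover takes roughly tens of minutes to a few hours, so 24 hours is ample, and the increase will still be there at harvest.

Blocked lysosomal breakdown would also strengthen this band. That would matter if you were working backwards from the blot to an unknown mechanism, when you would need lanes with and without bafilomycin A1 to separate the two. Here, though, faster formation is your premise, and any slowing of breakdown would only push the band further in the same direction. It doesn't change the prediction.

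I would be more confident of the direction than the exact size, since clearance may speed up somewhat and densitometry is only semi-quantitative. Compare LC3B-II with GAPDH in each lane, then express each treated sample relative to its own vehicle control. Across your three experiments, a rough expectation is a lower band 1.5 to 2 times as intense with JQ1, with even GAPDH bands throughout.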